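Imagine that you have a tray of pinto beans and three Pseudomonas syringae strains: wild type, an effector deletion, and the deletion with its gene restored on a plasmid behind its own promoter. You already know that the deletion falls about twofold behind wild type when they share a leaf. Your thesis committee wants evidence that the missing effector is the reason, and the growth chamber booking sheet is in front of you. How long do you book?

Book at least two weeks per run. I know you can see the defect in four days, but the plasmid's benefit may stay hidden until long after bacterial numbers have levelled off. Stop early and you could throw away a perfectly useful construct.

So pair each deletion strain with wild type, one to one, and infiltrate at 5 × 10⁴ CFU/ml. Collect leaves on day 4, during fast growth, on day 7, as growth flattens, and on day 14, when symptoms are established. Write down before you begin that day 14 decides. Take three replicates each time, and do the whole thing three times.

Now divide the test-to-wild-type ratio coming out by the ratio going in. That is your competitive index, and your statistics use its log. If the plasmid raises the index but leaves it below one, rescue is partial. If it raises it to around one with a narrow interval, rescue looks complete. Either claim needs the plain deletion still to be losing that day.

We have only slim evidence for these dates, so check them against your own growth curve.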